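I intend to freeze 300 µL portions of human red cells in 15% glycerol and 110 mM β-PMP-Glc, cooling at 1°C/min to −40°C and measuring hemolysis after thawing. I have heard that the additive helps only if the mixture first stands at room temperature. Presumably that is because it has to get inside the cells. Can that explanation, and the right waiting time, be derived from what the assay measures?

Begin with the two stages a cell must survive. If A is the fraction surviving incubation and F is the fraction of those surviving freezing and thawing, measured survival is S = A × F. Lysis during the room-temperature wait does not account for the losses, so A is near one and S is approximately F.

Handling therefore changes how well cells withstand the freeze. With no incubation, or up to ten minutes on ice, S is about 0.2. With 5–10 minutes at room temperature it is about 0.5, and by 30 minutes it falls again. Subtract the glycerol-only value, roughly a third, and the short warm wait gives a benefit that cold or immediate handling does not.

Nothing in S reveals where the compound is. Entry into cells is possible, but so are an action on the membrane and slower glycerol equilibration, and the cause remains unsettled. The waiting time rests on the known survival pattern and works under any of these explanations. Stagger your portions so that each, including its glycerol control, gets the same timed 5–10 minutes at room temperature.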